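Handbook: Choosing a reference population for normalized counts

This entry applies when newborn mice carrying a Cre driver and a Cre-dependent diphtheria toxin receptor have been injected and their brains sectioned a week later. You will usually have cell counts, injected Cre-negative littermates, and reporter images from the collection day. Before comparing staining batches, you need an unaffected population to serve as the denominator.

1. Image the reporter at the injection age. Label can vanish by collection despite permanent recombination, so later images cannot show that a population was spared.
2. Reject even faintly labeled candidates, because little receptor is needed to kill.
3. Stain for dying cells and microglia daily until collection, because death can peak five or six days after injection and then disappear. Timing must be measured for each line.
4. Choose a population with no early label, excess death or deficit against the littermates. A depleted denominator inflates every normalized count.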